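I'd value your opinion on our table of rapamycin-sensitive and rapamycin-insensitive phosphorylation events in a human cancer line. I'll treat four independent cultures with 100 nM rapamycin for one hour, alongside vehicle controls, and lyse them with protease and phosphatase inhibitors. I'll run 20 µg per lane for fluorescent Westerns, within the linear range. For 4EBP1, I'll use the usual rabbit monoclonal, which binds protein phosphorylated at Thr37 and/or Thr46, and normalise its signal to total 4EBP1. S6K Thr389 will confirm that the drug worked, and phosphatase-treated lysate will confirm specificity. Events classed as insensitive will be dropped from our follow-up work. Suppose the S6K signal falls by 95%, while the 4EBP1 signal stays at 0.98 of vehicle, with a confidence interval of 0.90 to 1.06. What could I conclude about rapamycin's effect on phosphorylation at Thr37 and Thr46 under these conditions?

A 95% fall at S6K Thr389 leaves little doubt that the drug reached its target. Working in the linear range rules out a saturated band, and normalising to total 4EBP1 accounts for changes in abundance. Provided phosphatase removes the signal, you have a sound measurement, and its interval argues against a fall of more than about 10%.

But what has to happen to a molecule of 4EBP1 before this antibody stops binding it? It has to be without phosphate at both Thr37 and Thr46. A molecule that starts with both phosphates and loses one still contributes to your band. Suppose most of the phosphorylated protein carries both in vehicle, and rapamycin causes half of those molecules to lose the one at Thr37 while sparing Thr46. Phosphorylation at Thr37 would have roughly halved, yet the number of molecules the antibody recognises would be unchanged. If it binds the single and double forms similarly, you could easily get 0.98. The same holds with the sites reversed, and the phosphatase control cannot expose this because it strips both together.

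Real resistance at both sites is biologically plausible, since they are good mTORC1 substrates and rapamycin only partly obstructs the kinase. I think it is the likelier explanation. However, that judgement comes largely from prior knowledge, and more replicates of this blot would not separate it from a selective loss. The distinction matters because an entry of insensitive ends your work on that site.

You can conclude that one hour of 100 nM rapamycin leaves the combined Thr37/Thr46 signal essentially unchanged in this line. Enter exactly that in the table, mark the individual sites as unresolved, and keep them on the follow-up list. Before dropping either, measure it by targeted mass spectrometry that distinguishes the two singly phosphorylated forms from the doubly phosphorylated one.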